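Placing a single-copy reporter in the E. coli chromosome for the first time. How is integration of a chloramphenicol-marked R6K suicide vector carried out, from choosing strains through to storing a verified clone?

The usual approach is to build the plasmid in a strain supplying the Pi protein, then move it into a recipient without pir, where chloramphenicol resistance persists only if it integrates. For a reporter I'd use phage attachment site integration, as in the CRIM system, because it is efficient and the location is defined. If your vector has no attP, clone in 500 to 1,000 bp of homology to a neutral site and use a recA-positive recipient.

Build and sequence the construct in DH5α λpir or BW25141, ideally with terminators flanking the reporter. Choose a chloramphenicol-sensitive recipient lacking pir, such as MG1655, with the target site free.

For the lambda site, first introduce the temperature-sensitive integrase helper pINT-ts, selecting on ampicillin at 30 °C. Make those cells electrocompetent and electroporate about 100 ng of your plasmid. Recover without antibiotic for an hour at 37 °C and 30 minutes at 42 °C, which induces integrase and promotes helper loss. Plate at 37 °C on about 6 to 10 µg/mL chloramphenicol, since the usual plasmid dose can suppress single-copy integrants. Include a no-DNA control.

For the homology route, conjugation is usually more productive. Mix washed recipient with a diaminopimelate-dependent donor such as MFDpir carrying your plasmid, and mate for four hours to overnight on LB with 0.3 mM diaminopimelate. Select on the same low chloramphenicol dose without the supplement to eliminate the donor. Single crossovers can loop out again, so maintain selection.

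Either way, streak about eight colonies to purity twice. Confirm both junctions by PCR and check that the empty-site product has gone, using the parent as a control. Tandem copies are common, so test for the vector-to-vector junction in attachment site integrants, or measure copy number by qPCR for the homology route. If your vector has the Tn9 cat gene, as pSW vectors do, also PCR across its promoter and discard clones whose product is 1.3 kb too long. If any of your strains carries IS10, even low doses can select its insertion there, probably because it boosts resistance. Confirm ampicillin sensitivity if you used the helper, and sequence the reporter.

Freeze two or three independent clones in 15 to 20% glycerol at −80 °C. Compare their signals first, as one reading double the others probably has two copies.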